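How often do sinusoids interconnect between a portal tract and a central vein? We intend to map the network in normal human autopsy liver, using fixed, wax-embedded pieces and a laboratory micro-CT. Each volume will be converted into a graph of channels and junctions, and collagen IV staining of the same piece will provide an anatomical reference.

Junctions can be mapped only where contrast exceeds noise and blur, and unoptimized wax scans miss sinusoids. Narrow cores, long exposures, drift correction and phase retrieval improve that balance, sometimes resolving nuclei. Because laboratories' results disagree, try these first and verify against a stained section.

If channels remain faint, freeze-dry fixed, unstained tissue. Judged by appearance, this brings out sinusoids, and collagen IV staining survives. Volume drops to roughly 30%, a thinly supported estimate. Map in wax if it suffices, and otherwise use dried tissue if it is clearer and acceptably preserved.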